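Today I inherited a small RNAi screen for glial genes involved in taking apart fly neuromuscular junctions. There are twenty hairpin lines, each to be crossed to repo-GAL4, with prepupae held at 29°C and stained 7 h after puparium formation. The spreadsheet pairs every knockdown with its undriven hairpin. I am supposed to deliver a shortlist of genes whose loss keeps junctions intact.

Every knockdown shares repo-GAL4, which can stall half or more of these junctions unaided. Against undriven hairpins, all twenty could look like hits. I will therefore put repo-GAL4 × background strain in the first batch, even if some hairpins must wait, and handle it identically. Each gene's score will be its arrested fraction minus the higher of the driver-only and hairpin-only fractions. This baseline is poorly documented across stocks, so I need to measure ours. If it is high, I will backcross or replace the driver before screening further.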